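Anyone watching flatworms flee light would assume that their nerves were fine. Yet worms short of neural support cells manage this nearly normally when rested, and struggle badly only after lengthy shaking under a lamp, which healthy worms tolerate.

Steroid-treated zebrafish larvae also look undamaged until challenged. Warm them so that they swim, and muscle fibres come loose, probably under the extra strain. In both animals, it takes two insults together to reveal what one has done.

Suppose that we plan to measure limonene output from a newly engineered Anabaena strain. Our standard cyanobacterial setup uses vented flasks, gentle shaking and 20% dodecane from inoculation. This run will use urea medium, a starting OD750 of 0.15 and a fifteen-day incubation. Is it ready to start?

A standard additive is being trusted in new circumstances, where a previously silent cost could emerge.

- Dodecane corresponds to cell loss or steroid.
- Ordinary nitrate medium corresponds to rest.
- Dilute growth on urea may correspond to shaking or warming.

Cyanothece PCC 7425 follows this pattern, for unexplained reasons. Anabaena might too, making a good producer look poor.

An overlay tolerated on nitrate can inhibit sparse urea cultures enough to outweigh early trapping, so retest whenever medium or strain changes. Run triplicates with immediate, 72-hour and no overlay, including nitrate controls at equal nitrogen. If immediate addition slows growth, give cultures about 72 solvent-free hours, and confirm that this raises total limonene per culture volume.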